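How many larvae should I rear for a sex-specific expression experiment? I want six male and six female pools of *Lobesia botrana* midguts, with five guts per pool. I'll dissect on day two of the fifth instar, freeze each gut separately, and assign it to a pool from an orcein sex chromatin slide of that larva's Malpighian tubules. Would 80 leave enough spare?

Best answer: The arithmetic depends on how animals enter the two groups, and one of yours is defined by failing to show something. If that sign weakens at the age sampled, the positive group becomes hard to fill, while the negative group becomes a mixture. Replication cannot remove the mixing.

For you, that means too few recognised females, and female guts in the "male" pools. Real expression differences would be diluted, and female-specific transcripts could appear to be shared.

This is a known problem in *L. botrana*. The W chromatin body is distinct in third instars, yet tiny or absent in highly polyploid fifth-instar nuclei, and it appears as fragments in adults. A clean slide with no body does not make a fifth instar male. The fraction of females missed is unknown, so there is no multiplier to apply to your rearing numbers.

Younger larvae would be easier to score, but would change your biological question. Keep the stage, and look for testes or ovaries while each animal is open. Label its tube from the gonads, and leave out of the pools any larva whose sex remains uncertain. On that basis, 80 is a reasonable start for thirty of each sex if your colony is near 1:1. Rear a reserve for damaged dissections, and continue until you have thirty with ovaries and thirty with testes.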